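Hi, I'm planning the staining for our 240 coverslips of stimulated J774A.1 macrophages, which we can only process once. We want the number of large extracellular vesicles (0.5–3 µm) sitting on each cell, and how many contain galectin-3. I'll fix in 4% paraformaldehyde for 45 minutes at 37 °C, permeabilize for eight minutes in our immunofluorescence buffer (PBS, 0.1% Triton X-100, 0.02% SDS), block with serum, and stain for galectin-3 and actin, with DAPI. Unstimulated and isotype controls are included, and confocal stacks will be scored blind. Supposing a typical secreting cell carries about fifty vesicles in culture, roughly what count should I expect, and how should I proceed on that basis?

I start with fifty vesicles on a living cell, but to be counted each must stay attached, remain intact and be visible. Removing medium and washing may dislodge some. Warm paraformaldehyde can also induce blebs, although the unstimulated controls should reveal much of that background. Confocal imaging can resolve objects of 0.5–3 µm, and isotypes and blind scoring address nonspecific staining and observer bias.

Permeabilization worries me more. Paraformaldehyde crosslinks proteins but leaves lipids largely extractable, even after 45 minutes. A cell survives Triton because it has a dense, crosslinked interior. A vesicle with little internal scaffold, or only a tenuous attachment, may dissolve, detach or lose its galectin-3. Eight minutes in 0.1% Triton, well above its critical micelle concentration, is ample for extraction, and SDS makes the buffer harsher. Protein-rich vesicles might survive, but that selection would distort the galectin-3-positive fraction as well as the total.

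Would the controls warn me? They all receive the same detergent, so extensive loss could simply look like weak secretion. Nor would I necessarily see every survivor, since a vesicle lacking both actin and galectin-3 has no label here.

I therefore can't use fifty as the expected count. My guess is well below that, possibly only a handful or none, but the stated facts don't give a survival fraction, and I couldn't correct for it afterwards. Omitting permeabilization altogether would leave antibodies unable to reach the enclosed galectin-3.

The risk of erasing the vesicles is too high to commit 240 irreplaceable coverslips to this buffer. I would first prepare a few extra stimulated coverslips, add a fixable surface label, and count the same cells live, after fixation and after staining, comparing the present buffer with mild saponin and no detergent. I would process the main batch, with that label included, only under a condition that preserves the counts while giving access to internal galectin-3.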